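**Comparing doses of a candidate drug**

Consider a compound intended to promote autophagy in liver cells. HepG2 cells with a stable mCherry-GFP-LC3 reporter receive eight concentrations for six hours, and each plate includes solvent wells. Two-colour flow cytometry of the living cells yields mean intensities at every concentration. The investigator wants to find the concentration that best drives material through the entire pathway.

Two events must be followed here. Arrival in an acidic compartment extinguishes GFP, and subsequent digestion removes mCherry. Since the two losses can be almost equal at six hours, a dose that drives both may leave GFP/mCherry nearly flat. A dose that increases only delivery lowers the ratio and can wrongly appear superior.

Build two dose curves instead. Apply the same dilution series to cells expressing mCherry-GFP without LC3, which register changes unrelated to LC3 targeting. Express every channel's mean as a fraction of that line's solvent mean on the same plate. Divide the reporter line's fraction by the control line's fraction to obtain R. Plot 1 − R(GFP) for autolysosome formation and 1 − R(mCherry) for degradation.

Favour concentrations at which both curves rise above solvent variation across at least three independent experiments, and confirm them by LC3 immunoblotting with and without bafilomycin A1.

The evidence across laboratories is mixed. Before settling on six hours, starve your own line and establish when, and whether, each colour falls.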